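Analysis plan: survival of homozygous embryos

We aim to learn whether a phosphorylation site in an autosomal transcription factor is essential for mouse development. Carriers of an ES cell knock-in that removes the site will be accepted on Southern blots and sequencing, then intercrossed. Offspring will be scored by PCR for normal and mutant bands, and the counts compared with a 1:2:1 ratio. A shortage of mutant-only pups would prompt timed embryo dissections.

A quick tally could declare living homozygotes dead. If a large tandem duplication retains a normal copy, homozygotes keep the normal band and are scored as heterozygotes, despite correct Southern fragments.

Before interpreting ratios, we will measure the mutated exon in the heterozygous parents by digital PCR, detecting both versions, against a reference on another autosome. Copy number is 2 × (parent target/reference) ÷ (wild-type target/reference).

If parents have two copies, we will analyze survival as planned. If they have three on repeated extraction, we will withhold any lethality claim and restart from another clone.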